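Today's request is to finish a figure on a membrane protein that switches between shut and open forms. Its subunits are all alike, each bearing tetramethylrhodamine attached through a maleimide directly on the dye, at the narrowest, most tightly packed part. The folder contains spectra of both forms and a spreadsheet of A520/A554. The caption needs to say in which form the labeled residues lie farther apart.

Can that spreadsheet support the caption? The ratio tracks face-to-face dye pairs, and forming those takes room to swivel as well as nearness. With such a short attachment, opening could free the dyes and yield more pairs. That behavior isn't established as general, so I'll check the ratio against our known forms and use it just to tell them apart.

For spacing, I'll ask for protein at 0.05–0.1 and 0.4–0.6 dye per subunit and measure the anisotropy of each in both forms, using r = (IVV − G·IVH)/(IVV + 2G·IVH) with G = IHV/IHH. Energy hopping between neighboring dyes, or homo-FRET, scrambles polarization. The form in which the crowded sample comes closest to the sparse one should have the wider spacing.

Two things must hold before I write that down. The sparse sample's anisotropy has to be nearly unchanged between forms, or I may be watching the dye's surroundings change. All four mean lifetimes must also agree, since a shorter lifetime lifts anisotropy by itself. Even then, my caption will give only a direction, because distances would need dimers and mixed labeling modeled.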